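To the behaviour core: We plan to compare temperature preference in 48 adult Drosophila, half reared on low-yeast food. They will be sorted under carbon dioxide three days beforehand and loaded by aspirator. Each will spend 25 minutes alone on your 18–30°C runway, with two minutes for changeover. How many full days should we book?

Anaesthesia is the usual concern, but three days of recovery and loading by aspirator take care of that.

Before booking, I would question the 25 minutes, since you pay it again for every animal. Whenever subjects take turns and the trait changes with the hour, each one's waiting time pushes the rest into different conditions. Your plan needs nearly 22 runway hours, and flies choose warmer places as their light period advances. Afternoon flies would read warmer than morning flies, which could blur a diet effect, or imitate one if the diets were tested in blocks.

Your duration is customary for groups. A fly on its own settles in about three minutes, and one reading then gives much the same answer as waiting ten or twenty. Leave each undisturbed for three minutes, record the temperature where it sits, retrieve it and recheck the gradient.

The timing evidence is limited, so first compare 3, 10 and 20 minutes on about a dozen spare flies each. If any drift is too small to matter, book just two sessions for the experiment, in the same two mid-afternoon hours, and alternate twelve flies from each diet in each session.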